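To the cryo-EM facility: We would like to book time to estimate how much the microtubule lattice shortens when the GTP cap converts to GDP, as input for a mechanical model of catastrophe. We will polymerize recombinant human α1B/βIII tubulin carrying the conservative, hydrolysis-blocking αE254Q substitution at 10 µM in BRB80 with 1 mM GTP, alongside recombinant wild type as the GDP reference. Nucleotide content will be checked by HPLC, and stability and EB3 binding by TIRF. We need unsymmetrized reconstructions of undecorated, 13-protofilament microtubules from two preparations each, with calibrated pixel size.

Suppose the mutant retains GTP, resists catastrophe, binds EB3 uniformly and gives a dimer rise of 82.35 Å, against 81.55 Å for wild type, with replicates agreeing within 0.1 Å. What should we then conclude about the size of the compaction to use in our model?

The measured gap is 0.80 Å per dimer, about 1%, and I would trust it as a measurement. It is eight times the disagreement between replicates, and a small scale error shared by both maps would barely change it. Matching protofilament number, leaving the lattices undecorated and avoiding imposed symmetry remove the obvious structural artefacts. Both proteins are the same recombinant isotype, so I am not worried about tubulin source either.

What concerns me is that the GTP lattice also carries glutamine at α254. That residue blocks hydrolysis when mutated because it reaches across the longitudinal interface toward the nucleotide of the neighbouring β subunit. This is the very contact whose closure you want to measure. Glutamine is close to glutamate in size, but removing a charge beside the phosphates and magnesium could rearrange water and hydrogen bonds enough to move the spacing by an ångström. The mutant could therefore sit partly compacted while full of GTP, and every preparation would reproduce that offset.

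Would your checks reveal this? HPLC identifies the nucleotide without reporting the conformation around it. Resistance to catastrophe shows that the lattice is stable, which it could be at several spacings. Uniform EB3 binding looks more persuasive, but EB3 is sensitive to twist and can favour fairly compact intermediates, so it cannot certify that the mutant has the native GTP spacing.

I am therefore confident that you would have measured the separation between E254Q GTP and wild-type GDP lattices, but much less sure that it equals the compaction in a real cap. I suspect an underestimate, though it is not a strict lower bound. The uncertainty matters because elastic energy scales with displacement squared, so a true value twice as large would mean four times the stored strain energy.

I would treat 0.8 Å as provisional and keep compaction adjustable in the model. In the same booking, add a second hydrolysis-blocked mutant, such as E254A, and your wild type with GMPCPP. Each perturbs the site in its own way, so agreement near 82.35 Å would support using 0.8 Å, while disagreement would give you the range your model needs to explore.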